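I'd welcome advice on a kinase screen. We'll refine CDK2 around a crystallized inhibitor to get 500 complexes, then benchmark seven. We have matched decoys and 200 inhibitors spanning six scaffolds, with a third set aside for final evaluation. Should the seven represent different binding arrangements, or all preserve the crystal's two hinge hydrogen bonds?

Most people would worry about overfitting the benchmark, but your reserved inhibitors will check that. I'm more concerned about an all-or-nothing requirement imposed before any performance test, because its mistakes fall together on useful but untypical candidates. Metabolomics software does this when it drops weak signals as noise, losing the secondary ions needed to work out a molecule's mass.

Your hinge requirement could likewise drop pockets suited to other scaffolds, narrowing your hits. In class A GPCRs, pose fidelity is an unreliable guide, and complexes with flipped ligands or missing contacts can screen best. For a kinase, that's only a suspicion.

Your first option lets you test it. Keep about 25 complexes by combined docking and protein-quality score, cluster their interaction fingerprints into about seven groups, and take the best of each, retaining singletons. Benchmark them with the crystal, making sure a hinge-preserving model is included. If the requirement is harmful, a model violating it should lead on your reserved inhibitors too.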